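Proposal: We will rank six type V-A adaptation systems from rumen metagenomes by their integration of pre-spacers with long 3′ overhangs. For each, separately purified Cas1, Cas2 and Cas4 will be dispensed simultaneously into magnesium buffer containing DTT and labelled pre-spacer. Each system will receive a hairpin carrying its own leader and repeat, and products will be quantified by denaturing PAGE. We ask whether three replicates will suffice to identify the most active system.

Review: Mismatched targets would be the usual objection to such a survey, but each system is given its own.

My concern is that one endpoint reports two successive reactions, with all the catalysts present from the outset. If the second catalyst hinders the first, for instance by binding it or keeping it off the substrate, the endpoint measures that interference as well as activity. The error is systematic, so extra replicates cannot average it away.

Here any Cas1 that restrains its Cas4 would push its system down the ranking. The best integrase could score zero three times, with excellent agreement.

This is a reasonable suspicion because separately purified Francisella type V-A Cas1 shuts off Cas4, leaving no detectable integration of untrimmed DNA. The evidence is qualitative and limited to that system, and some type I Cas4 proteins require Cas1. Please therefore pilot both orders for all six. In the staged version, treat the pre-spacer with Cas4 alone, titrated around 5 µM, for 30 minutes at 18 °C. Then supply 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C. Include a pre-trimmed substrate without Cas4 to check each integrase. Choose the replicate number from the variation seen once each system has an order of addition that works.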